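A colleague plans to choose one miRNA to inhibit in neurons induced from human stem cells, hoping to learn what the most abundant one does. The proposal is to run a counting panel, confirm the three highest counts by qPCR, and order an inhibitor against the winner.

Counts reflect only what probes register, so confirming the leaders cannot expose an absentee. The nCounter human v1 kit misses apparently dominant miR-124 in one iPS line during early Neurogenin induction, which warrants checking here. Run qPCR for expected neuronal miRNAs with negligible counts, plus two anchors that both platforms detect well. Estimate each missed count as anchor counts × 2^(anchor Cq − target Cq), average, and label it an estimate. Since assay responses may differ, calibrate with synthetic RNA, then order the inhibitor from the recomputed ranking.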